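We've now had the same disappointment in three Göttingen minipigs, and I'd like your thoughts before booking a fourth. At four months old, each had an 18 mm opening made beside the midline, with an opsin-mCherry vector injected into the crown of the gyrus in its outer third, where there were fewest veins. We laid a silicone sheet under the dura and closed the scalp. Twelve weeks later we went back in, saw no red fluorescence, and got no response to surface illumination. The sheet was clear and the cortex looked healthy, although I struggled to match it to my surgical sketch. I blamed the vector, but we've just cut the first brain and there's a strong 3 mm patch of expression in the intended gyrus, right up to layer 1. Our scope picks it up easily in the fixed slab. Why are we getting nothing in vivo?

My best bet is that the patch was under the lateral rim when you reopened. A young pig's skull thickens and remodels while the brain tilts relative to it, so lateral cortex can disappear under bone while medial cortex stays visible. That could easily hide a site in the outer third, and explains both negative tests and the mismatched sketch.

1. Check position first. On the cut brain, locate the patch relative to any imprint of the opening, your sketch and the skull, if kept. If the other heads are intact, mark the window margins with ink before removing the brains. A patch at or beyond the margin settles it.

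2. If it was well inside, suspect the light path in surgery. Put the fluorescent slab under the actual surgical setup, at the same working distance and beneath the silicone, and measure stimulation power there. An overlying membrane is less likely given how clear things looked.

For the fourth pig, position the craniotomy so the target lies in its medial half, staying clear of the sagittal sinus and its veins, and inject two or three sites spaced front to back. Photograph each against the sulci and vessels, which travel with the cortex. The shift may differ in Göttingens and no safe margin is established, so record distances from the rim at both surgeries. At reopening, match those landmarks and find the red signal before stimulating. If it's missing, follow its vessels to the rim, remove more bone laterally and reflect the dura toward the site. I'd keep the vector and dose unchanged.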